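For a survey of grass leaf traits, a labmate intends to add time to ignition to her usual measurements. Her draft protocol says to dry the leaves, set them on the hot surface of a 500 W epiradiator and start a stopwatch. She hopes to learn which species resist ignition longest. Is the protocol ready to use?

It needs one revision. Her stopwatch would mostly record her reflexes, because grass set on that surface ignites without a pause, an effect known from informal watching.

She should rest each 0.2 g sample, snipped into 2-cm sections, on 2-mm wire mesh held 1 cm higher, where the temperature before loading is 370–400 °C. South African grasses tested this way separate by species over a span of roughly one to four seconds. I would approve the protocol with the mesh added and the stopwatch replaced by counting video frames, at 25 per second, from placement to flame.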